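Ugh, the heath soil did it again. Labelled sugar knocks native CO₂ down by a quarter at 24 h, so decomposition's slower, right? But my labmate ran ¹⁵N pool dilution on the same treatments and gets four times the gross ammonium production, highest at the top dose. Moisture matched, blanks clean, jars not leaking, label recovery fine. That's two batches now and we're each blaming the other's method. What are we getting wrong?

Probably nothing, as you can both be right. Native CO₂ tracks carbon respired, while pool dilution tracks ammonium released, and sugar can uncouple them. Neither alone measures decomposition, so don't conclude that it slowed.

- Most likely, microbes are respiring sugar instead of native carbon while mining nitrogen-rich compounds, which is plausible in nitrogen-poor heath. Added nitrogen should weaken that response.
- They may also be recycling their own nitrogen faster, releasing ammonium without breaking down more soil organic matter.
- The gross rate could be inflated if sugar-fed microbes consume the ¹⁵N before it mixes with native ammonium, or nearly empty the pool. Good recovery won't reveal this, but more even labelling and a shorter assay help.

First, check the existing final ammonium concentrations. If the top dose is near detection, distrust the fourfold figure.

Then run one shared batch with water and top-dose sugar, each with and without ammonium nitrate at an added C:N of about 10. Extract at 15 minutes and 2, 6 and 24 hours after ¹⁵N addition, measuring CO₂ over matching intervals and in spare jars for a week, since early negative priming often reverses.

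A rise that persists over short intervals with ample ammonium is probably real, and suggests faster decomposition without proving it. Higher protease and chitinase activity that added nitrogen suppresses would favour mining. Either way, report carbon and nitrogen priming separately, each as amended minus control, and call them decoupled if they still point in opposite directions.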